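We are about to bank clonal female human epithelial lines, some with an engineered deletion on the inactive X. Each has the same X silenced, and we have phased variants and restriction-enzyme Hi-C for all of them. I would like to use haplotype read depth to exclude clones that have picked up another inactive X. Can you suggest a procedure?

Your depth comes from ligation pairs, mostly within chromosomes. In mouse fibroblast DNase Hi-C, those inflate the inactive X by about 10–20%, sometimes more in edited clones than in parents. Your human libraries might do likewise.

Count ends from between-chromosome pairs only, and divide the inactive-to-active X ratio by the autosomal haplotype ratio. Repeat with all pairs, and compare both with genomic DNA. Agreement among all three would persuade me that total depth is fine here. Until then, use the between-chromosome figure and exclude no clone without DNA support.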